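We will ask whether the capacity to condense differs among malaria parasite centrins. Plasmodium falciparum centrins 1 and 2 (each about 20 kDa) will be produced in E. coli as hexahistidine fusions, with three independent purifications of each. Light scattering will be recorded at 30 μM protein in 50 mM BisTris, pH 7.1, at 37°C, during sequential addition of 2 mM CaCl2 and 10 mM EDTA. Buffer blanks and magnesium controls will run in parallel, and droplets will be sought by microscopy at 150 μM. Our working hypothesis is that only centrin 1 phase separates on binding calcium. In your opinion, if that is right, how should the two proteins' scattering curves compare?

Light scattering rises steeply when a protein gathers into droplets, whereas calcium binding that merely changes its conformation adds almost nothing. The comparison should therefore be clear, provided that the constructs and buffer allow each centrin to behave normally.

The hexahistidine tag deserves consideration because it binds metals and could alter self-association. To reverse the result, it would have to create calcium-dependent assembly in one centrin or abolish it in the other. However, histidine tags favour transition metals such as nickel and zinc and bind calcium very poorly compared with EF hands. The tag is also small, mostly uncharged at pH 7.1 and present on both proteins. Nickel carried over from purification could bridge tags, but that would tend to appear before calcium addition. A modest shift in the condensation threshold is plausible, while a switch in which protein condenses is unlikely.

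BisTris also binds calcium weakly, so the free concentration will be below 2 mM. It should still be roughly a few hundred micromolar, enough to load typical centrin sites substantially, and 10 mM EDTA is ample to strip them again. Finally, centrin 1 might condense at 150 μM yet remain below its threshold at 30 μM. That would require a fairly weak tendency to assemble, and the microscopy would expose it as droplets accompanying a flat trace.

If the hypothesis is right, both curves should begin at a low, steady baseline. Centrin 1 should rise sharply within seconds to minutes of calcium addition, level off or drift down as droplets fuse and settle, and fall towards baseline with EDTA. Centrin 2 should stay essentially flat throughout, as should the blanks and magnesium controls. Round, fusing droplets in the calcium-treated centrin 1 sample alone would identify the reversible signal as liquid phase separation.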